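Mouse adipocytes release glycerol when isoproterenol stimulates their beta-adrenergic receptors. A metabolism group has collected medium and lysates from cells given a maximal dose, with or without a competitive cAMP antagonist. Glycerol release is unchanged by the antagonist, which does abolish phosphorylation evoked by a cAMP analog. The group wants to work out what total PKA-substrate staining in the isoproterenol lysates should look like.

Expect partly reduced staining, and measure it independently of glycerol. Evoked staining is a sum, B = Σwᵢpᵢ, where pᵢ is phosphorylation above basal in pool i and wᵢ is its weight on the blot. Release may instead be a saturating function of one pool, g(p₁). Competition lowers the terms with little surplus cAMP, while strongly driven terms persist. Thus B can fall while g stays on its plateau. Report inhibition as 1 − B(antagonist)/B(control). This model is unverified for these adipocytes, so check both readouts across matched isoproterenol concentrations.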